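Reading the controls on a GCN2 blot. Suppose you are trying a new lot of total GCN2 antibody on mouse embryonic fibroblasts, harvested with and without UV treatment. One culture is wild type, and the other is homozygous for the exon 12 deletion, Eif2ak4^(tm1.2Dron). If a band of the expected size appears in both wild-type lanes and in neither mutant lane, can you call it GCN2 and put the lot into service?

Yes, the ordinary reading holds.

1. Note which allele supplies the negative control. Extra care is needed with splice-donor substitutions, which leave the coding exons intact. The Atchoum allele, for example, gives a GCN2 band in embryonic fibroblasts although its macrophages were reported to have none. Your cells carry the exon 12 deletion, and such fibroblasts show neither total nor phosphorylated GCN2, with or without UV. You need no additional mouse line.

2. Check the loading control and the transfer across all four lanes. An underloaded lane or an air bubble can remove a band for reasons unrelated to genotype.

3. Compare the genotypes on one membrane at one exposure. The wild-type signal shows that detection worked, and its loss in a validated null ties that signal to GCN2.

4. Record the lot number, dilution and exposure, so that the next user can reproduce the conditions.

If loading and transfer are even, identify the band as GCN2 and release the lot for fibroblast blots.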